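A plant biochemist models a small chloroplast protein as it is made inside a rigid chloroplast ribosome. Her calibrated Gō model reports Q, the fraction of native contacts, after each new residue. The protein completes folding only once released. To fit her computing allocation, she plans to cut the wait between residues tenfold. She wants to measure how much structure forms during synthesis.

Question 1. The usual reasoning says that a shorter wait can only reduce Q, and is harmless when folding follows release. What does it miss?

Answer. The wait also lets the chain diffuse along the tunnel. If new residues arrive before room opens up, they can crowd together and raise Q artificially, wherever folding eventually finishes.

Question 2. How should she decide whether the saving is acceptable?

Answer. She should simulate both the proposed wait and one ten times longer, about 30 to 50 times each, and compare mean Q length by length with errors from independent runs. If they disagree, she should move to the longer wait and test that in the same way. The shortest wait that passes is her working setting.

Question 3. If the quicker schedule gives higher Q, has she demonstrated crowding?

Answer. No. She should slow down, but the mechanism rests on slim evidence. Greater tunnel occupancy at equal length would support it, as would an excess that disappears during pauses or without the ribosome. None of this would establish crowding in living chloroplasts.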